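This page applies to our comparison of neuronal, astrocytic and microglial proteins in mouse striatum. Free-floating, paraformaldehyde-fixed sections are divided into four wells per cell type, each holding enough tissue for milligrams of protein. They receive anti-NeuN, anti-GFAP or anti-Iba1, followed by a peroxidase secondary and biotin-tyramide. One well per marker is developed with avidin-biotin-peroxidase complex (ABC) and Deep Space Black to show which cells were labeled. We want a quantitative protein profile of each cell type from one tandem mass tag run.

Most people would first send only the three unstained wells for enrichment, expecting avidin and precipitate to spoil the fourth. That raises the standard error, which scales as 1/√n, by about 15%. Process all four, because the stained tissue remains usable after hot SDS lysis.

1. Biotinylate all wells identically, with an extra well lacking primary antibody to reveal background. Titrate tyramide from around 3 µM and judge by contrast, since darkness alone does not show specificity.
2. Incubate in 3% hydrogen peroxide for an hour and wash, so that leftover peroxidase cannot develop the chromogen.
3. Apply ABC to one well per marker for 30 minutes, wash and develop. Equal staining across groups prevents confounding. Image in buffer so that you can retrieve the sections.
4. Sonicate each well's tissue separately in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, then heat for a full hour at 99 °C. Take most care here. Hot detergent probably denatures avidin and uncovers the covalently bound biotin, although that explanation is unproven.
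5. Clarify and equalize protein so that captures are comparable. Reduce, alkylate, dilute to 2% SDS for binding, capture on streptavidin beads, wash and digest on the beads.
6. Allocate one random channel per well and record staining status, which the checks require.
7. Run principal component analysis and draw a clustered heatmap to confirm that stained wells sit with their own marker. Also compare raw total signals, because normalization can conceal poor recovery.
8. Compare stained-to-unstained log ratios with ratios between unstained wells, which show ordinary scatter. If stained wells shift consistently beyond it, add staining as a covariate or exclude them.

Report wells from one mouse as technical replicates. Support for this practice is narrow and does not rule out small changes in individual proteins. Compare stained and unstained tissue before adopting another chromogen, permanent mounting, gentler lysis or much less material.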